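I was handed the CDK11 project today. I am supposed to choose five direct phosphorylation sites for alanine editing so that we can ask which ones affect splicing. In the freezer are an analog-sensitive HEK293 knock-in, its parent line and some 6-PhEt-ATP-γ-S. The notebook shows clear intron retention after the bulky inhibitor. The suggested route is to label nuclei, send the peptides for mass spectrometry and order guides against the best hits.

Months of editing will rest on that list, and so far I only know that the kinase can be inhibited. At its native level it might label so little that I would be choosing among a few easily detected sites.

So my first job is to express tagged analog-sensitive CDK11 on top of the knock-in. I need an immunoblot showing more kinase and a pulldown showing that it brings cyclin L along.

Then I will give nuclei 100 µM analog for two hours at 30°C, alkylate a portion with p-nitrobenzyl mesylate, and probe for thiophosphate ester. The benefit is not established across kinases, so the plain knock-in gets a lane too. If it labels strongly and specifically and returns SF3B1, a known substrate, I can drop the construct.

I want duplicates of about 1 mg of nuclear protein. Sites must appear in both and be absent from parental nuclei with analog and overexpressing nuclei with ATP.

Surplus enzyme could create artifacts. My five will therefore be sites that also fall when I inhibit the original line and that purified kinase phosphorylates. Guides can wait until then.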